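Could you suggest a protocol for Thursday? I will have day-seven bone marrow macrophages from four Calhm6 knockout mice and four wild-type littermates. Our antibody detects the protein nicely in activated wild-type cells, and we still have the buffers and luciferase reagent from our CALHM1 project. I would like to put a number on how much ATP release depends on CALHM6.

Keep the luciferase reagent, but leave the calcium-free buffer on the shelf. A short chelation step works for CALHM1, whereas even abundant CALHM6 yields no detectable ATP that way. The protein is mostly intracellular and probably needs recruiting to the surface, so your genotypes could look falsely alike.

Plate resting cells at 150,000 per well in 48-well plates. On Thursday, give them normal DMEM, with its calcium and magnesium, containing 1 mM ARL 67156 to protect released ATP. For half of each mouse's wells, include poly(I:C) at 50 µg/ml and LPS at 100 ng/ml from the outset. Now comes the part that matters most: allow three hours at 37°C with no medium change.

Assay that medium against standards prepared in the same mixture. Your answer is (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). Expect nanomolar amounts, small enough that you should check LDH for lysis and test recovery of an ATP spike.

The recipe has had little testing, so use spare wells to try neighboring collection times.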